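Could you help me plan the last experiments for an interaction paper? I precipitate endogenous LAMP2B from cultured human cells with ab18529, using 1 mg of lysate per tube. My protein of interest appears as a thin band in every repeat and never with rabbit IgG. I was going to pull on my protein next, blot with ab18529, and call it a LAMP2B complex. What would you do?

You could end up naming a LAMP2B complex that actually belongs to LAMP2A. Ab18529 can recover plenty of LAMP2A, which brings partners such as CD63 and Alix. Your reverse pulldown uses the same antibody for detection, so it could simply repeat the mistake.

Start by looking for LAMP2A in your eluate, because the evidence is limited and your lot may differ. Lyse in 0.5% NP-40 and give equal portions to ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash in 0.15% NP-40, then blot all four for both isoforms, CD63, Alix and your protein.

If ab18529 captured LAMP2A, spend your remaining effort on an exon 9A knockout. Make sure it retains LAMP2B and your protein, and precipitate again. Losing the band would show dependence on LAMP2A. Keeping it supports your claim, provided it disappears in cells without LAMP2B.

If you must submit with only a mixed pulldown, write that your protein "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A."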